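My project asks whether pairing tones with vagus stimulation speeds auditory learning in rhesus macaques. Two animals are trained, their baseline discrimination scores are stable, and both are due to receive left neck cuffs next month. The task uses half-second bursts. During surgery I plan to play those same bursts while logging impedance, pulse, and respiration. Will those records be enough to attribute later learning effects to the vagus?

Pulse and respiration records reflect every nerve a cuff excites, and in rhesus that can include the sympathetic trunk. It usually lies beside the vagus and is sometimes merged with it. Impedance cannot tell them apart, so your learning effect could come from either.

The main safeguard is surgical. Ask your surgeon to track the trunk through the entire exposure with a microscope and exclude it from the cuff. A trunk that cannot be found may be fused. Freeing it then means carefully opening the shared epineurium while leaving the fascicles unharmed.

Your task bursts will miss the respiratory slowing, which needs roughly 15 seconds to emerge. With the animal on propofol and breathing unaided, alternate 30-second biphasic trains (30 Hz, 100 µs per phase) with rests at least as long. Raise the current from 0.2 mA until breaths per minute reliably drop below 80% of baseline. Expect only a slight cardiac slowing.

If the pulse quickens, search for enclosed sympathetic tissue, reseat, and test again. That warning rests on little evidence, and even a clean result cannot exclude sympathetic fibers running inside the vagus.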